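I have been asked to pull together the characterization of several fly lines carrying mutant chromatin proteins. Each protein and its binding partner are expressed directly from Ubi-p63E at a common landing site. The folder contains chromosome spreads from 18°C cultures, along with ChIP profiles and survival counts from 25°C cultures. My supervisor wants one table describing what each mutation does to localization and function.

A single row per genotype would imply a single protein dose. Can I assume that? A constitutive promoter does not guarantee it, and my GAL4 instinct that cold means less could be backwards. Ubi-p63E gives more MSL1 and MSL2 at 18°C when they are co-expressed at 86Fb. That is narrow evidence, but I should provisionally treat our spreads as the higher-dose condition. The partner is no safeguard, since it shares the promoter and could stabilize still more of the mutant protein.

My priority is therefore to repeat the decisive spreads at 25°C, with mutants and controls matched for copy number. I will start with mutants scored as localizing normally, because surplus protein could hide their defects.

I also need blots of both partners from independent cultures at each temperature, using the sex, stage and tissue assayed. Wild-type extract will show endogenous levels, and twofold dilutions will calibrate the signals. I will calculate R as the loading-normalized signal at 18°C over that at 25°C. If R is close to one, dosage is unlikely to explain any disagreement. Until then, the table keeps the temperatures separate.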